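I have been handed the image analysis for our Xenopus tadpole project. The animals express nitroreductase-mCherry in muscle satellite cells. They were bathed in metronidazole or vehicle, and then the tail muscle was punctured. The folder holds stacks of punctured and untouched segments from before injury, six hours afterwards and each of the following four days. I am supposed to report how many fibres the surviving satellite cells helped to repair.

My first thought is to total the red fibres, but that assumes fusion is the only way in. We have just killed cells full of mCherry and then torn the neighbouring fibres. In larval zebrafish, that combination can briefly turn existing fibres red, apparently through uptake of released protein. Counting those would credit survivors with work they never did.

Could I subtract a control? No, because vehicle animals lack the dying cells and untouched segments lack the damage.

So I need a history for every fibre. Anything red before puncture goes down as pre-existing. Anything that lights up by six hours, only at treated wounds, and then fades goes down as probable uptake. I will report both but count only new, lasting label as candidate repair. The vehicle tadpoles will set that window, as the zebrafish timing of one to two days may not transfer.

I do not know that uptake happens in frogs, so I will look for that pattern before claiming it. For ambiguous cases, I will request movies at ten-minute intervals to see whether a cell actually merges. Survival needs its own count of intact satellite cells, leaving out roaming, debris-filled phagocytes.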